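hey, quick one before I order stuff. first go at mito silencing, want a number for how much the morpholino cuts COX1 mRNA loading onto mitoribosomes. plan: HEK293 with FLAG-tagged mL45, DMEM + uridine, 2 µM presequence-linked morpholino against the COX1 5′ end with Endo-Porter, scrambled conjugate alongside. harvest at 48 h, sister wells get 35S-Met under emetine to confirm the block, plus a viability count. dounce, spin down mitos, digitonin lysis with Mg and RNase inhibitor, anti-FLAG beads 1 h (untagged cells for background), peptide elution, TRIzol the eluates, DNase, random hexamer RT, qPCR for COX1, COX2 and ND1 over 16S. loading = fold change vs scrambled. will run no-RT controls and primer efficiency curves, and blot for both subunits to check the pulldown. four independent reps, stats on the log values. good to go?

Your qPCR counts amplifiable COX1 RNA in the eluate, so I'm asking what could lower that count besides a loading block. Poorer bead recovery could, but 16S sits in the same subunit as mL45 and should correct for it. Mitochondrial DNA or RNA sticking to the beads could mask a drop, but your DNase, no-RT reactions and untagged cells cover those. Monosomes falling apart would lose message too, though magnesium protects against that and the blots should reveal it.

What if loading were untouched, and 48 hours of morpholino simply left less COX1 mRNA around? Morpholinos don't recruit RNase H, but occupying a transcript's end could still alter its processing or stability. Half as much message, loaded with normal efficiency, would give roughly half the COX1 over 16S. COX2 and ND1 could stay flat, and the radiolabelling would show a selective loss of COX1 synthesis. Every check would pass, and you would report a loading defect that wasn't there. Conversely, accumulation of the message could hide part of a real block. Eluates alone cannot separate these cases.

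I also wonder about morpholino carrying through extraction and obstructing reverse transcriptase, which would mimic missing COX1. TRIzol should remove much of it, and random hexamers prime throughout the transcript, so this mainly threatens an amplicon at or beside the binding site. An ordinary internal amplicon should be fine. Toxicity from the presequence or Endo-Porter worries me less, given the scrambled conjugate, viability count and other labelled translation products.

I'm fairly sure the main risk is mistaking a change in abundance for a change in loading, so I'd order with one addition. Save an input aliquot of each digitonin lysate before adding beads, and put it through the same extraction and qPCR. Report loading as COX1 over 16S in the eluate divided by the same ratio in the input, relative to scrambled, and show the input change alongside it.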